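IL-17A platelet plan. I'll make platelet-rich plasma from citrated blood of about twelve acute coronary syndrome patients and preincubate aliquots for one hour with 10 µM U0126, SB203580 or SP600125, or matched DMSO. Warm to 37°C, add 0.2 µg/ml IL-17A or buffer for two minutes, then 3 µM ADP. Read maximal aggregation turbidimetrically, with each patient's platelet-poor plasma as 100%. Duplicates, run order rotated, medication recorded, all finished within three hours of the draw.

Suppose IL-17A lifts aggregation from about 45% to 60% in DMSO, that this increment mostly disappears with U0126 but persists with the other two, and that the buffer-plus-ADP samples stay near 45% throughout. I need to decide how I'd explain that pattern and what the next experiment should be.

If this pattern led you astray, one possible cause would be the inhibitors aggregating platelets during preincubation. That would have to be substantial to create or erase a 15-point increment, and it should also disturb the starting traces or the ADP-only response. These compounds are not expected to act as platelet agonists, and your buffer samples stay near 45% with all three, so I would dismiss it. That stability also argues against U0126 simply making the platelets unresponsive.

What your controls cannot see is whether each drug inhibited its intended kinase. Plasma proteins bind these compounds, so the free concentration will be below 10 µM. This matters most for SP600125, which often needs around that concentration in cells even with little protein present. Incomplete JNK inhibition is quite plausible, and p38 inhibition also needs confirming. This weakens the two negative results without undoing the positive one. U0126 could act off target, but selective loss of the increment fits the known role of ERK in amplifying platelet activation, making MEK inhibition the likelier explanation.

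I would explain the pattern as IL-17A priming platelets for ADP through a pathway that probably requires MEK–ERK, while the baseline ADP response under these conditions does not. Say that the other inhibitors did not prevent priming, without claiming to have excluded p38 or JNK.

Next, test whether IL-17A actually increases ERK activation. In the same plasma conditions, measure phosphorylated and total ERK after buffer, IL-17A alone, ADP alone and both, sampling over the first few minutes with and without U0126. Repeat aggregation with an unrelated MEK inhibitor such as PD0325901, include IL-17RA blockade and an IL-17A-only trace, and verify inhibition of the other pathways, using HSP27 phosphorylation for p38. Enhanced ERK phosphorylation that disappears along with the aggregation increment would strongly support your explanation.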